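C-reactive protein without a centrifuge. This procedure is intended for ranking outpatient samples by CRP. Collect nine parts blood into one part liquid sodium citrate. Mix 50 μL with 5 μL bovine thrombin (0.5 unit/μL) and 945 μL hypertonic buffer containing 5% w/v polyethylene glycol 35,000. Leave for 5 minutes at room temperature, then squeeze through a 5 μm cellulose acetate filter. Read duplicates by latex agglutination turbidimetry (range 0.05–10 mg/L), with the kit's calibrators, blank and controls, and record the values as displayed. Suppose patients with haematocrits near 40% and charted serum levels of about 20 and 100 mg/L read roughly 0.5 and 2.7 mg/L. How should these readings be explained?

Latex CRP assays are designed for serum or plasma and assume that the sample arrives undiluted. Here, 50 μL of citrated blood contains 45 μL of blood, or about 27 μL of plasma at a haematocrit of 40%. In a final 1,000 μL, that is roughly a 37-fold dilution, so 20 and 100 mg/L should become 0.54 and 2.7 mg/L.

The calibration also assumes a serum-like matrix. Polyethylene glycol can enhance agglutination or precipitate proteins, and high salt can weaken antibody binding. However, the sample is normally diluted much further into assay reagent, and every filtrate carries the same buffer. CRP is also soluble and far smaller than the pores, while cellulose acetate binds little protein. Any substantial loss or interference should move the readings away from the predicted values, yet both agree and the fivefold ratio is preserved.

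The readings are therefore explained by dilution alone. Both lie within the assay range and rank the patients correctly. Multiplying by about 37 gives serum equivalents of roughly 19 and 100 mg/L. The displayed numbers should be labelled as filtrate concentrations, with haematocrit correction needed only for close comparisons or markedly different haematocrits.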